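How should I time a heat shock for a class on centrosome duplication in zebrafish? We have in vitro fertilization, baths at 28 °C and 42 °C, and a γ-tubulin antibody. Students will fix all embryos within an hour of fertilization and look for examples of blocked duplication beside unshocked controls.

Best answer: You are picking a moment to stress a fast-changing cell, and a moment that produces the desired effect can still be bad for later survival. People raising genome-doubled zebrafish face this: stalls don't predict health, which for unknown reasons is best after shocks near 18 minutes, in the short gap between pronuclear fusion and prophase.

That distinction matters only if embryos must go on developing. Yours will be fixed within the hour, and both established times block the second centrosome duplication, which is all you need. Use the standard protocol. Hold at 28 °C, start at 13 or 22 minutes, give two minutes at 42 °C, and return them to 28 °C until fixation.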